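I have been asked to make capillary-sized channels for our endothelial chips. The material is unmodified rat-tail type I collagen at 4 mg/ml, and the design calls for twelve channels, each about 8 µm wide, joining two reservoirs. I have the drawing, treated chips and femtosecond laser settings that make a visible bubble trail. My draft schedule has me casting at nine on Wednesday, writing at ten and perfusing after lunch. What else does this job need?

It needs another day. The laser opens each lumen with a bubble, and freshly set collagen closes again when that bubble collapses, probably because the network is still too weak. I will cast on Tuesday instead and keep the set gel hydrated for about 24 hours before writing. That wait has only qualitative support, and the minimum is unknown, so I would compare several gel ages before shortening it. Gas can linger for two hours, so I will count a channel as open only when it passes beads after the bubbles clear.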